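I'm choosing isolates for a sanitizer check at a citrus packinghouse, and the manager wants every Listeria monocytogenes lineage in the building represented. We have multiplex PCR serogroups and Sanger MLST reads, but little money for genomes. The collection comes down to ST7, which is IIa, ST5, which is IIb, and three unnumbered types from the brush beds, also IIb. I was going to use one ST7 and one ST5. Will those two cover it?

You can't tell until the brush bed types are placed. ST5 covers lineage I and ST7 covers lineage II, but an unfamiliar IIb could be lineage III. Some members of that lineage carry ORF2819, the gene behind the IIb call, and fruit facilities can harbor a lot of lineage III. Your panel could miss it however often you repeated the PCR.

First, look up each unnumbered profile's nearest relatives. If six alleles match a member of an established clonal complex, you can normally use that complex's lineage.

For anything two or more loci from all known types, use the reads you already own. Concatenate the seven genes, align them alongside references for lineages I, II, III and IV, and run neighbor joining. Accept clear clustering over the serogroup, and log the band pattern separately. Save your genome budget for weak placements or disagreement among genes.

Then pick at least one isolate per lineage found. IIb usually does mean lineage I, so your pair may suffice, but finalize the panel only after this check.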